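Picture a c-Jun band in the mitochondrial lane of a blot. It's a transcription factor, so you blame stray nuclei and spin again. The band stays, because in some human cells mitochondria contain c-Jun of their own.

Now picture green cells sorted from a Pitx3-eGFP mouse midbrain. You call them dopamine neurons, yet many have little equipment for handling dopamine. Both times, you have taken "found in" to mean "found only in".

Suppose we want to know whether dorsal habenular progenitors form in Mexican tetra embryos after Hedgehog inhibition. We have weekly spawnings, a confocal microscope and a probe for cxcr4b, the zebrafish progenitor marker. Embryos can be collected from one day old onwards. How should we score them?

We'd be importing an identity tag without knowing who else wears it, and other wearers would be counted too. In zebrafish, our equivalent of those mitochondria and extra green cells is pineal projection neurons. They produce most bilateral cxcr4b staining at 28 hours, when habenular signal is absent or sparse and left-sided, and can persist when the progenitors fail. If tetras are similar, we could miss a total loss.

So first map cxcr4b through an untreated age series, using a nuclear stain to outline the pineal. That should show whose patches are whose. Score the habenulae separately once essentially every control expresses there, and confirm later with brn3a. In zebrafish, those times are about 36 and 48 hours. In tetras, you must establish the equivalents.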